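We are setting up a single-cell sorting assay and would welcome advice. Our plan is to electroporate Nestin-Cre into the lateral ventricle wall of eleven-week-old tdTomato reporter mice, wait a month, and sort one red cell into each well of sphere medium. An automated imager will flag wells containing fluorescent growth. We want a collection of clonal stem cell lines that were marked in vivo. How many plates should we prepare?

Change the labeling before booking the sorter. Induce GFAP-CreERT2 reporter mice with tamoxifen and sort from those, allowing for deeper astrocytes in the red gate. Your present gate would collect mostly ependymal-layer cells, since adult ventricular electroporation essentially bypasses sphere founders. Neither substituting a GFAP plasmid nor doubling the wait fixes that. Although these cells produce some neurons in the animal, your imager would flag only clusters that stall at 5-10 cells and fade. Supporting data are sparse, so test roughly three mice per approach, and base plate numbers on full-sized spheres that can be passaged.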